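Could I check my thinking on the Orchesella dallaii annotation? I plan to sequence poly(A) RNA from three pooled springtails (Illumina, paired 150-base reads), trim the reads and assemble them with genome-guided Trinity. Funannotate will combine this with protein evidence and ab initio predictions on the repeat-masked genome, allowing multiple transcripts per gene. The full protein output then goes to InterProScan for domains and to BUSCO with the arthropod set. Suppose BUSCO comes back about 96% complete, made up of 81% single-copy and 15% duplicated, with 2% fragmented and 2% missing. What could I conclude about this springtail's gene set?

In protein mode, BUSCO calls an orthologue duplicated when more than one submitted sequence matches it completely. It does not know which proteins come from the same locus. Here Funannotate retains multiple transcripts and the full output is scored, so two sufficiently complete isoforms of one gene count as a duplication.

The effect is easily large enough to matter. The arthropod set contains roughly a thousand genes, depending on version, so only about 150 need a second qualifying isoform to explain the entire 15%. These conserved genes are generally well expressed, making alternative transcripts likely to be recovered from whole animals.

Retained haplotigs could also inflate duplication, and real gene duplication may contribute, but both would place the matches at separate loci, which this summary cannot reveal. Pooling three animals is a smaller concern, since their allelic transcripts map back to the same genomic positions.

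The annotation therefore recovers about 96% of conserved arthropod genes in complete form, but the 15% is not evidence that this fraction of genes is duplicated. BUSCO should be rerun with only the longest protein per gene. Completeness will probably stay near 96%, while duplication falls and the single-copy share rises correspondingly. Any remaining duplicates can be compared with genome-mode BUSCO and checked for the half-normal read depth typical of haplotigs. Gene totals and InterProScan domain counts should also be collapsed by locus before any family is described as expanded.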